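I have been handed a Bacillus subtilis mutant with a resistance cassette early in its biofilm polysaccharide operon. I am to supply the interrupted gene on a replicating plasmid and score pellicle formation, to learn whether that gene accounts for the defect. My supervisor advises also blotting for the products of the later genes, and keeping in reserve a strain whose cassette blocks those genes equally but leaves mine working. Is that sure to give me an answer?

Without those extras, I could credit my gene for another protein's work. A plasmid carrying only the disrupted gene can bring back a protein that the insertion had silenced downstream. This is established for Cel48F, with one cipC insertion and one plasmid in Clostridium cellulolyticum, so in Bacillus I need to look. Empty vector would miss it, since that strain lacks both proteins, and in practice every independently transformed clone can be affected.

Will blotting tell me whether a protein has returned? Yes, provided it detects small amounts, though it won't tell me why. I will load wild-type, mutant, empty-vector and complemented samples equally, from the cultures I score, including medium for anything secreted.

Will the reserve strain settle things? That is less certain. People have used such equally polar alleles, but have not compared them with other approaches. Normal pellicles in that strain would make downstream loss alone an unlikely explanation and support my gene's role.

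If pellicles recover while the relevant downstream proteins stay absent, I credit my gene. If any returns, I test the reserve strain first.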